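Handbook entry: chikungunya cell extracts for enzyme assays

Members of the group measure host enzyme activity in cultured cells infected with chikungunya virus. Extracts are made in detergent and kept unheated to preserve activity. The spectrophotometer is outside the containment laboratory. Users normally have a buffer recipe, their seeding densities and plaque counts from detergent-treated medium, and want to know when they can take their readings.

1. Challenge your exact buffer with infected cells, using the most cells and least liquid you will ever combine. Treated medium and detergent strength can mislead: cell-associated hantavirus can outlast unheated SDS yet become undetectable in mild NP-40. Chikungunya may behave differently.
2. Strip out detergent by repeated dilution and ultrafiltration, because residues can hide survivors.
3. Incubate with fresh cells for 7–9 days or longer, then assay, so that rare survivors can multiply.
4. Confirm growth from saline-treated infected cells and spiked, processed uninfected extract, or negatives mean nothing.
5. Request biosafety clearance only if no treated replicate grows, since one positive demonstrates survival.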